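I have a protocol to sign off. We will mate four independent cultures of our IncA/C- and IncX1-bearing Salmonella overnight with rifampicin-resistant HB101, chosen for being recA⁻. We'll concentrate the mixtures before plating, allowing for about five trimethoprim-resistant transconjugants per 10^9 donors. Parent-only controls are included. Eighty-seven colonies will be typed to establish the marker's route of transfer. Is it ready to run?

What gives me pause is that we replicate the source of a rare event while never varying where it lands. At such frequencies the survivors may be recombined or transposed derivatives, and any preference associated with the host is repeated faithfully in every replicate.

If HB101 mostly returned the marker on IncX1, four agreeing cultures would persuade us that transposition is the route, although another strain might return mostly fusions. The error could equally run the other way. The recA mutation offers no assurance, since two recA⁻ strains can differ.

I'll send it back with this point: when transfer is rare, what we recover can depend on the recipient. We don't know the reason, and not every lab sees it, so the protocol should test for it.

Each donor culture will be divided among HB101, DH5α and a counterselectable non-K-12 laboratory strain. The same workload gives 29 colonies per recipient, enough, if they are independent, for a 95% chance of catching a class that makes up 10% within that strain. We'll type the marker and both replicons, check structures against the donor's, and tabulate by recipient.

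I'll also add a second round. Each product gets transformed into one plasmid-free host and mated with a common recipient and its original one, to see whether something that forms rarely then conjugates well.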